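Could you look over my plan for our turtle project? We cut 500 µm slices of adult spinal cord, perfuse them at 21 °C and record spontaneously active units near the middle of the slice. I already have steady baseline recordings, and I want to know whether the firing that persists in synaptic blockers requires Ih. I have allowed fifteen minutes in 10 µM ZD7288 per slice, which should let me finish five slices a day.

Plan on fewer slices, and allow 90 minutes of ZD7288 for each. In tissue this thick and cool, near-complete block can take 70–90 minutes, probably partly because penetration is slow. At fifteen minutes, a neuron that needs Ih may have plenty left to fire with.

That timing rests on little evidence and may differ in turtle, so measure it first. Voltage-clamp a few neurons at your usual depth, temperature and flow. Step from −60 to −130 mV for 1.5 seconds, taking Ih as steady-state minus instantaneous current. Repeat during drug application, plot 1 − I(t)/I(baseline), and adopt the time at which it flattens near 1.

Until then, record ten minutes of baseline, thirty in synaptic blockers, and ninety with ZD7288 added. Compare the final five minutes with the five just before ZD7288, scoring a fall to 20% or less as inhibition.

Interleave equally long vehicle runs and follow spike shapes throughout. Prolonged exposure can affect other channels, so present silencing as support for Ih dependence rather than proof.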